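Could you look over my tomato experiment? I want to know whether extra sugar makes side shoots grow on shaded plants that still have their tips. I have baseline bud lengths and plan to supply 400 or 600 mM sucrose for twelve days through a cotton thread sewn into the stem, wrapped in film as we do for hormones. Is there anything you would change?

Keep those concentrations, but change the route. At 300 mM and above, sugar can crystallize even along wrapped cotton, leaving plants underdosed by an unknown amount.

Use the rachis, the central stalk of the leaf at your bud's node. Remove all but the two basal leaflets and immediately immerse the freshly cut tip in a supported 1.5 mL tube of solution. Keep it submerged. After a week, trim 0.5 cm and reimmerse at once to renew uptake. This method comes from rose, so pilot it in tomato, weighing tubes against an evaporation blank.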